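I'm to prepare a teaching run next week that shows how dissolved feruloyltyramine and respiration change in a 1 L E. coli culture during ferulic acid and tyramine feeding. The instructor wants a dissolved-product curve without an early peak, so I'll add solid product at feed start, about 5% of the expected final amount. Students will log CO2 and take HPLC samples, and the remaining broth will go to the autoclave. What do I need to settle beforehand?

Seeds become a problem when this product has to be collected by filtration, since seeded broth can be expected to clog a coarse filter more readily. Our broth is going to waste, so that cost does not apply. What I need is to remove the spike in dissolved product, and seeds at this dose and timing do that. I'll tell the students to expect respiration to dip when feeding begins all the same. I'll weigh out the seeds, add them at feed start, and run the session as planned.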